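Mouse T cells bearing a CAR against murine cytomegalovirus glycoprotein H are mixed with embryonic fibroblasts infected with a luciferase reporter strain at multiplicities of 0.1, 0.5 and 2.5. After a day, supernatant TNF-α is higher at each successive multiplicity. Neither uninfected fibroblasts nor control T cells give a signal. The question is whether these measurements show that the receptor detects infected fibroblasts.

Let dose d produce cell-surface antigen C(d) and free virions V(d). Both increase with d, and both present glycoprotein H. Cytokine output is then Y = f(C, V).

A rising Y is compatible with dependence on C alone, V alone or both. Uninfected targets remove both inputs, and control T cells detect neither, so these controls cannot distinguish the cases.

We must therefore measure f(0, V), which cannot be assumed for a new CAR. Omit fibroblasts and expose 50,000 T cells to zero or 0.5–8 infectious units of purified virus per cell for 24 hours. Include irrelevant-CAR, non-transduced and anti-CD3/CD28 controls. A virion response restricted to the specific CAR shows that V matters.

Now match V to the cocultures by qPCR. If f(0, V) approximates Y, virions could suffice. However, Y − f(0, V) need not equal f(C, 0), because f may not be additive.

Evidence about C must consequently come from another measurement. Confirm surface staining, then calculate six-hour supernatant luciferase with T cells divided by that without them. A ratio above the non-transduced value indicates lysis and supports infected-cell recognition.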